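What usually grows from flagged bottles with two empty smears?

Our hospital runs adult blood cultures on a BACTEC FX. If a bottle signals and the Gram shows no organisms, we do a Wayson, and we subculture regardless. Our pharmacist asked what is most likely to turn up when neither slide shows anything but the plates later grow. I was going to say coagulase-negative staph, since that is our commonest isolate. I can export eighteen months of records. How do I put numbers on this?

Your provisional answer should be yeasts, at roughly half of the isolates, with Candida albicans making up most of them. Expect very few coagulase-negative staphylococci. Most bottles with two empty smears will grow nothing at all.

Your commonest isolate is a poor guess because it is almost always seen. The second stain then filters the remainder unevenly. Expect Wayson to reveal most of the Gram-negatives that Gram missed, about half of the Gram-positive cocci, and only about a fifth of the yeasts. Differences in miss rates can outweigh prevalence, so the essential thing is to count each group at each stain.

1. Link every flagged culture to its first Gram reading, Wayson result and final identification, dropping quality control bottles. Use bench records, because the reported Gram may have been revised after a positive Wayson.
2. For each group, count isolates seen on the first Gram (G), seen only after Wayson (W), and missed by both (M). Give C. albicans its own row.
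3. Work out the rescue rate, W/(W+M), and the double-miss rate, M/(G+W+M). Then divide each group's M by the total M. That share answers your pharmacist's question.
4. If you need a forecast for a different patient population, multiply each group's prevalence there by its double-miss rate, and divide each product by the sum of the products.
5. Confirm that rescued, missed and no-growth cultures add up to all eligible cultures with a negative first smear. Put confidence intervals on the shares, and add earlier years if the order is unclear.

The rough figures above have a narrow evidence base and may not carry over to children, other bottles or other stains, so let your counts replace them. Meanwhile, tell the pharmacist that candidemia remains possible after two negative smears. If yeasts do lead your table, acridine orange is worth evaluating, provided you have a fluorescence microscope.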